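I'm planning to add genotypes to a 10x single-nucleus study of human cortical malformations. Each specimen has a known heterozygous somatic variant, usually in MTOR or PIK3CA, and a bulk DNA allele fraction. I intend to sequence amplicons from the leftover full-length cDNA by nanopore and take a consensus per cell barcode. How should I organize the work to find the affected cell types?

Organize it around agreement with bulk DNA. A barcode consensus can yield severalfold too many MTOR mutants, while PIK3CA calls can fall short.

1. Sequence the same cDNA on Illumina at about 50,000 read pairs per nucleus.
2. Genotype once with barcode matching alone, expecting to cover only about a fifth of nuclei. Repeat strictly, also requiring every UMI to occur in that gene's Illumina data.
3. For each specimen and target, compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n). This assumes balanced allele expression. VAF is the bulk allele fraction, and n counts site-covering UMIs per genotyped nucleus.
4. Where calls are severalfold high, increase the required read and UMI support. High strict calls also warrant a fresh VAF measurement and a verified variant-free control. Where calls are low, regard reference-only nuclei as uncertain.
5. Take strict calls as your working basis for naming affected types, leaving poorly covered types open. Carrier status in microglia is contested, so check their DNA before discarding any strict mutant calls there.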